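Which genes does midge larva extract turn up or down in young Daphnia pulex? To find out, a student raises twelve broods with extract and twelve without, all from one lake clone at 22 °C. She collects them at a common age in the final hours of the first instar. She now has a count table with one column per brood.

Consider what each group's average contains. Despite their common age, broods may be a mixture of premolt and transitional animals. Let a gene that ignores the extract have level H in premolt and L in transition. If a fraction f of broods is premolt, its mean is fH + (1 − f)L. The treatments therefore differ by

(f in extract − f in control) × (H − L).

Whenever the fractions differ, every molt-dependent gene acquires a false response, potentially larger than the real ones. Adding broods cannot help if the imbalance is systematic.

The term vanishes when the fractions are equal, which comparing within one sub-stage guarantees. She should thus classify broods by mapping the premolt markers kkv and nvd1 onto principal components of some 500 highly variable genes, and use only classes with both treatments replicated. This plot also shows whether her clone splits at all, which is not assured.

Broods within a class still differ slightly. She captures that as `phase`, the leading principal component of the markers' variance-stabilized counts, confirms that the treatments overlap on it, and applies a likelihood-ratio test to `~ phase + treatment` versus `~ phase`.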